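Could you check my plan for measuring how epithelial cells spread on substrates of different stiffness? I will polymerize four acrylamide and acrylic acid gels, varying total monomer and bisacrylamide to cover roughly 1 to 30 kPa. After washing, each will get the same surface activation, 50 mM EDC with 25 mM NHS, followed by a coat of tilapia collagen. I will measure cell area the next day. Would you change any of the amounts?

Your amounts are reasonable. An NHS:EDC ratio of 0.5 would concern me if you were setting acidic tilapia collagen itself into gels and grading their stiffness by crosslinker dose. In that setting it gives a smaller, less orderly spread of moduli than 0.1 does. Your stiffness, however, is fixed by monomer and bisacrylamide before any EDC arrives, and the coupling step only anchors the coating.

Polymerize the gels, wash out residual monomer and let them finish swelling. Activate each with freshly dissolved EDC and NHS in MES buffer near pH 6 for 15 to 30 minutes. Rinse briefly and add dilute collagen at once, avoiding Tris and glycine, whose amines compete with the protein. Use the same collagen concentration and incubation time throughout, then wash well in PBS.

Measure the modulus of spare gels after equilibration in culture medium, and stain a set to see that collagen coverage is comparable. Go ahead with 50 mM EDC and 25 mM NHS on all four formulations.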